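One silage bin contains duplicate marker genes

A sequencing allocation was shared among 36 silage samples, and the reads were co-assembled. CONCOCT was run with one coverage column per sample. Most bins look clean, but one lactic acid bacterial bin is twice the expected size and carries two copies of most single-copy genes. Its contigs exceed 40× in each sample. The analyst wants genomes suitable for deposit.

This bin probably holds two related genomes. Coverage-based binning can fail when reads are spread at 1–2× per sample, because noise and pseudocounts distort the profiles. That calls for deeper samples or a raw-count model, but 40× throughout rules out this cause.

Keep the CONCOCT results and refine the bin normally. Plot its contigs by composition and per-sample coverage, split distinct groups, and flag it as mixed if none appear. Binner performance varies between laboratories and close strains may not separate, so recheck markers and taxonomy before depositing.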